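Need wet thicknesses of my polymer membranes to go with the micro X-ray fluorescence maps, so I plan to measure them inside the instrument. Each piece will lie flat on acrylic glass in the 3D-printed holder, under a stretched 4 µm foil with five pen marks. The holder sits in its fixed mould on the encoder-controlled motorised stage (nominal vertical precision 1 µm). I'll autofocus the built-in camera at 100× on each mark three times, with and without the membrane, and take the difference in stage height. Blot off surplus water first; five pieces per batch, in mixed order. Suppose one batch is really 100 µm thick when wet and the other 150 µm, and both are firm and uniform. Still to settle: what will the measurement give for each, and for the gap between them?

Your method depends on the stage reporting height changes faithfully and the holder reseating consistently. A fixed holder offset cancels in the subtraction, while a scale error would have to reach 10% to shift your 50 µm gap by 5 µm, which is implausible for an encoded stage. Reseating and autofocus will probably scatter by more than the nominal 1 µm, roughly several micrometres, but the fixed mould and mixed order give that little opportunity to favour either batch.

The other question is whether the foil follows the surface. Residual water would add height, while foil hovering above the bare acrylic would subtract it. With flat, firm, blotted pieces and the foil in contact, these effects should be small, and a shared offset would leave the gap unchanged. The foil's own thickness cancels, and you focus on the marks, so refraction through the membrane doesn't enter.

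You should get about 100 µm and 150 µm, with a gap of about 50 µm. As a rough estimate, expect batch means within 5–10 µm of the true values, which will separate the batches clearly. I would go ahead as planned.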